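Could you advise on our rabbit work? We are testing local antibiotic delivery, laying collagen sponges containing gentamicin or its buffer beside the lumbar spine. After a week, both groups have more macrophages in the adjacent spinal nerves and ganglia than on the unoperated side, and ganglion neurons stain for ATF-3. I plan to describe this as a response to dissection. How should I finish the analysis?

Hold off on that attribution. Collagen wetted with buffer can bring macrophages into neighbouring neural tissue it probably isn't touching, and dissection alone may give equally strong ATF-3 with a smaller infiltrate. Operate on additional rabbits identically, omitting the sponge, alongside fresh buffer-sponge controls. Count macrophages per area in both tissues at one week, then subtract the no-sponge mean from the buffer-sponge mean. That checks whether this effect, supported by limited rat evidence, holds in rabbits. Meanwhile, report no detectable added antibiotic effect, with implant and surgical contributions unresolved.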